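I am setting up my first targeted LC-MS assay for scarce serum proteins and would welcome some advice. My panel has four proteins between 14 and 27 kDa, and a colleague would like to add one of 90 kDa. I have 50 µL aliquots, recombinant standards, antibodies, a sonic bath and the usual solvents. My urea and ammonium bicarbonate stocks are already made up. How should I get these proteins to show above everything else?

Precipitate the abundant proteins using just water and acetonitrile, and keep both stocks out of that step. The 90 kDa protein needs another route, as this only suits targets up to about 30 kDa.

Add 50 µL of pure water to an aliquot, then mix in 150 µL of acetonitrile. Sonicate for 10 minutes at 20 °C, centrifuge for another 10 at 12,000 × g, and take the supernatant to dryness under vacuum.

That gives 60%, enough to bring down albumin that 50% would leave behind. Your small proteins should stay dissolved, provided salt is low. Adding salt makes them precipitate sooner, alongside the albumin. That concern comes from phosphate and PBS, so avoiding bicarbonate is a precaution. As for urea, it may keep albumin dissolved, and you already get partial unfolding from the solvent.

Do not assume all four will behave alike. Run six tubes evenly spanning 45–70%, and check pellets and supernatants by gel stain and with each antibody. Pick the lowest percentage that loses albumin but keeps your panel, adding water if nothing works. Use the intact recombinants, spiked before versus after precipitation, to calculate each recovery.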